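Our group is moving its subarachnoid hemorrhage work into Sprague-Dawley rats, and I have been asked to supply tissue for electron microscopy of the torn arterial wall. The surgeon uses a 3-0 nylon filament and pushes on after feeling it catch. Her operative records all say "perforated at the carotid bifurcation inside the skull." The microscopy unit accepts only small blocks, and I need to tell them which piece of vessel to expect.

What do those records really establish? She felt a catch, but she never saw the tip. Resistance can come from a bend along the way, and a perforation can happen without any.

In C57Bl/6 mice, the filament usually seems to leave the internal carotid artery (ICA) shortly after it enters the skull, well short of the bifurcation. The artery turns sharply there, and stiff nylon probably carries straight on. That evidence is thin, and the site varies among animals and probably with strain or filament size. I cannot assume rats behave the same way, but I also cannot stake a tiny block on the bifurcation.

So I will look first, using freshly euthanized rats of our strain and her actual filament. The mouse procedure advances about 2 mm beyond resistance, and I will check whether that suffices in a rat. The filament stays in, because I would struggle to find the empty hole. I will open the skull laterally from the foramen magnum, take off the calvarium and nudge the cerebellum to separate brain from skull base. Then I can trace the nylon from the carotid canal, write down where it emerges and snip it before lifting the brain out.

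For the real specimens, the proximal cut matters most. **I will make it flush with the canal's inner opening, while I can see the artery.** Pulling the brain out first could leave the tear behind. My distal cuts will go beyond the bifurcation, keeping a stub of middle cerebral artery and the first stretch of anterior cerebral artery.

The unit will get that entire length as ordered blocks. We will cut survey sections from the proximal end until we find a breach flanked by intact vessel. If there is none, or it runs into my cut, I will examine the stump in the bone. Repeated failures would make me consider decalcifying the two together, especially as these landmarks have not been validated histologically.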